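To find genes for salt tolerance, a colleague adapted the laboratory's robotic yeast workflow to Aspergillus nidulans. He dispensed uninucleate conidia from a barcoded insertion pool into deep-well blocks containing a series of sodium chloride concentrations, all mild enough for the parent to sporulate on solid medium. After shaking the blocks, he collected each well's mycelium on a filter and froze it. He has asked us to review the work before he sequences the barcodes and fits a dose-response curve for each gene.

Sequencing biomass from shaken wells is standard for yeast, but with a mold it can produce scores that barely agree between replicates. Hyphae grow and fuse without separating into cells that remix, so chance differences among germlings may dominate each well. His curves could mostly describe noise.

He should grow the pool on agar and sequence the newly formed conidia. Reasonable planning figures for replicate correlation are 0.6 that way and 0.1 in liquid.

1. Revive the pool on rich agar with amino acids, nucleobases, and vitamins, and collect fresh conidia.
2. Keep a portion as the starting reference. Spread the remainder on replicate plates at each salt dose and on otherwise identical plates without added salt.
3. Incubate until new conidia mature. Harvest each replicate separately, mix its spores well, extract DNA, and sequence the barcodes.
4. Retain insertions in the central 90% of coding regions. Require three reads per barcode and twenty per gene, summed over the samples being compared.
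5. Compute log2(final relative abundance / reference relative abundance) for each barcode, and average within genes.
6. Call a salt-specific defect when fitness is below −1.5 and fitness divided by its estimated standard error is below −3, against both the starting reference and the unsalted plates. The latter comparison filters out mutants that sporulate poorly everywhere.

This advice rests on limited evidence from another species, and neither the mechanism nor the separate contributions of agar and spore harvesting are established. He should pilot one dose alongside a few frozen wells, checking replicate correlations as well as depletion of known salt-sensitive mutants. Those mutants can behave correctly even when most scores are noise.

Any dose that prevents sporulation is outside this assay's reach. He should favor genes supported by several insertions or both formats, and confirm them with individual mutants.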